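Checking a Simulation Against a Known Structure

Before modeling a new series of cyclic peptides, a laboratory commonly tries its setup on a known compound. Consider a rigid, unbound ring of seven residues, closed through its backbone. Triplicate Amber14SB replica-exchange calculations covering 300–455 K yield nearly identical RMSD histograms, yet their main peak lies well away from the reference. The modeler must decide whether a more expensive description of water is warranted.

Reproducibility alone does not justify that expense. Ring closure can couple neighboring ψ rotations, creating a barrier that confines every replicate to the same basin. Make three separate changes: increase the maximum temperature, switch to simulated tempering, and substitute Amber96 ψ parameters. Depletion of the peak at 300 K under either of the first two indicates trapping, while the third probes the torsion terms. Suspect the model's equilibrium preferences only when the peak survives reversible crossings. For the new series, merge equal samples from several protocols, which dilutes their individual artifacts and favors the recurring native cluster.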